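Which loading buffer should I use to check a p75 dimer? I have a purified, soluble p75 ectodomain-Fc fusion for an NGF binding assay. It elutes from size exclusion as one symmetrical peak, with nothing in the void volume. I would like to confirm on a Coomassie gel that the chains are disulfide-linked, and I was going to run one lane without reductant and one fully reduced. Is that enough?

Yes. Omitting reductant causes trouble with p75's membrane-bound C-terminal fragment, which can smear and lose monomer signal, probably through aggregation. There, 1% β-mercaptoethanol clears the lane while retaining the transmembrane Cys257 dimer. Your soluble fusion lacks that segment and shows no sign of aggregates. Its chains are joined by accessible Fc hinge disulfides, which even 1% could break.

Heat one aliquot in SDS buffer without reductant and another with 5% β-mercaptoethanol, then load them a few lanes apart. A disulfide-linked dimer will drop to roughly half its apparent mass when reduced.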